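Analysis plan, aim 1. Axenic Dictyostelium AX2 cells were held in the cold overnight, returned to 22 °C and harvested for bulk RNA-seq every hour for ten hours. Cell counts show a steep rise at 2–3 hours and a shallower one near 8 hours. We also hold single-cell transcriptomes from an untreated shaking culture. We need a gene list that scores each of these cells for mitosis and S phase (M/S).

The primary contrast will be 5–7 hours (M/S) against 3 hours (G2 growth), with 0–2 hours excluded. We will not center on the steep first division. It poorly reproduces the M/S program of unperturbed cells, and transcripts peak before cells visibly divide. Growth genes are already peaking at 3 hours, so contrasting 2–4 with 6–8 hours could invert the score.

Each adequately detected gene will be scaled to a percentage of its summed normalized expression. Genes whose maximum exceeds their median by more than 1.5 median absolute deviations will be binned by peak hour. Separately, we will cluster the single cells and take markers (AUC above 0.8) of the cytokinesis and translation clusters. Hypergeometric overlaps between markers and bins, with genes measured in both datasets as background, will fix the final windows. Signature genes must peak in the M/S window and be significantly higher there than in the reference.

We will require a score that rises before the second division, then falls, without ribosomal genes dominating. Because the contrast is unbenchmarked, we will seek independent confirmation with a PCNA reporter.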